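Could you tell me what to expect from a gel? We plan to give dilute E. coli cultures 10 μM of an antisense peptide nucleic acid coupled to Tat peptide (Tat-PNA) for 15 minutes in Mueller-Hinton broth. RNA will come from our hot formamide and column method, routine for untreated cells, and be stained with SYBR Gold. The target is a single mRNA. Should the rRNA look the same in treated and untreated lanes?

Your extraction earned its reputation on cells that never received this treatment. Treated cells are a different starting material, and a preparation can respond differently to them. Any distortion then appears only in the treated lanes, exactly where a biological effect would.

Here the new material is E. coli exposed to Tat-PNA, so the bands might disagree even if the ribosomes are unharmed, and you could end up reporting off-target damage. In Salmonella at your dose and time, hot formamide gives a pronounced shift in the apparent size of 23S and 16S rRNA, despite column cleanup. Mild lysozyme lysis with the same columns gives normal bands. The cause is unknown, and for E. coli I can only suspect a shift, without predicting its direction.

Test the extraction on cells given the intact conjugate, in both targeting and scrambled versions. Free Tat won't serve, because it doesn't show the shift even in Salmonella. Split each culture, and extract half your usual way. Stabilise the rest in RNAprotect Bacteria, pellet it, and incubate in TE with 0.5 mg/mL lysozyme for 5 minutes at room temperature. Add 3.5 volumes of RLT buffer and bring ethanol to 60%. Purify both halves on miRNeasy columns and run equal amounts beside untreated RNA. If only the formamide bands move, adopt lysozyme throughout.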